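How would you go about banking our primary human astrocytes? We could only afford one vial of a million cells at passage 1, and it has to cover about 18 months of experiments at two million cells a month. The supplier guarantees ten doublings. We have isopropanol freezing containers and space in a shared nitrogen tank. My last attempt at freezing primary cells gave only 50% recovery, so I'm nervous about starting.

I'd expand once, bank about 24 vials of 500,000 cells and thaw one a month. Even 50% recovery fits your budget: banking takes about four doublings, and growing 250,000 survivors to two million takes three more, leaving room for initial losses.

Thaw into the supplier's medium at about 5,000 cells per cm² on the recommended coating, usually poly-L-lysine. At around four million cells, freeze three vials and expand the rest to 12 million. Test-thaw one early vial before the main freeze, so you can fix your technique while little is at stake.

Harvest gently at 80% confluence and resuspend in cold medium with 10% DMSO and 20% serum, at 1 mL per vial. CryoStor CS10 is better if you culture serum-free or the test thaw disappoints. Use fresh isopropanol, get the containers to −80 °C within about ten minutes, and transfer to nitrogen on dry ice the next day. Split the bank between two tanks if possible.

Thaw quickly at 37 °C, dilute gradually into warm medium and change it the next morning. Allow one to two weeks of growth before each experiment, and use cells at a similar doubling number throughout, since astrocytes drift with age.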